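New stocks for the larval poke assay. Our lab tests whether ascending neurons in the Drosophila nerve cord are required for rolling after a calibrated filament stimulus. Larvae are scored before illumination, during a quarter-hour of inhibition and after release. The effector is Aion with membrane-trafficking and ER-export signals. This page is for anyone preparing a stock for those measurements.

1. Clone into 5×UAS pUAST-attB for attP2. Efficient trafficking reduces the expression needed, and 20×UAS can weaken nociception before activation. Omit Syn21 as a precaution, and do not rely on Kv2.1 targeting to help in larvae.

2. Score dark-reared, retinal-fed larvae alongside parental and no-retinal controls. An impaired stock can still show inhibition, so only this comparison establishes normal starting behaviour. It also matters because our vector preference rests on a single circuit.

3. If scores are abnormal, eliminate light leaks and lower expression. Increase it only for normal stocks that silence poorly, since weak drivers may need more.

4. Apply 460 nm at 0.08 mW/cm² for 30 seconds. Open channels accumulate, making bright light unnecessary.

5. Test separate groups across the quarter-hour, because channels close with a time constant near 15 minutes. Require clearly reduced rolling, without expecting it to vanish.

6. Reset another group immediately with 595 nm at 7 mW/cm². Recovery shows that the suppression is reversible.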